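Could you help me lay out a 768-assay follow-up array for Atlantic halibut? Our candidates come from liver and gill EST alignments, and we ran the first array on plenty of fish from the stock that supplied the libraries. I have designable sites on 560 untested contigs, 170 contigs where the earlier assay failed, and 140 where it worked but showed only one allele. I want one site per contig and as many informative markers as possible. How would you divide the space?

Take all 560 untested and all 170 failed contigs, avoiding the old oligo sites. Give only the last 38 positions to the single-allele contigs, even if others among them have better design scores.

Failure usually seems to be a local obstacle, so a new site is about as promising as a new contig. Finding one allele casts suspicion on reads that may support the contig's other candidates, so expect about a third fewer markers per assay there. That estimate is provisional, so compare markers per assay across the three groups afterwards.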